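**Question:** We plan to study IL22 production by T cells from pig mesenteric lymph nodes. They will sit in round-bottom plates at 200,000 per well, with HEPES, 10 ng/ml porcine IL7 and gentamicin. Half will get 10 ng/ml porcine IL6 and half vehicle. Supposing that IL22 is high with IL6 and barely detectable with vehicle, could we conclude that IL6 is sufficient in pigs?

**Best answer:** Your treated cells would be receiving two signals, and your conclusion credits one. Whenever an output needs two inputs together, a control containing just one looks blank, and whichever is added last seems to do all the work.

Your other input is IL7. Although it is supplied for survival, it can synergize with IL6 to induce IL22 while doing little alone. That is known from a single mouse T cell line, so in pigs it is only a suspicion. Still, your result would show only that IL6 works in the presence of IL7, and calling it sufficient could flatter a weak inducer.

To settle it, wash the cells well and split them between IL7-free medium and your usual 10 ng/ml. Give each half 0, 1, 10 and 50 ng/ml IL6, plus a positive control known to work in pig cells. After 24 hours, compare the rise over baseline in the two halves, both per well and per viable cell. A clear rise without IL7 would support your claim, although washing may not erase earlier priming. If the deprived cells deteriorate, use the lowest IL7 dose that sustains them and report the response as conditional on it.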